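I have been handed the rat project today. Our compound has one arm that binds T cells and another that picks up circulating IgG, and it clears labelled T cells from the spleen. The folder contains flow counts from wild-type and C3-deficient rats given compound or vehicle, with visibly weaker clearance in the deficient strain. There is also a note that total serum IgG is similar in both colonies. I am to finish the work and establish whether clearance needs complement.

What actually reaches the T cell is compound plus the rat's own antibody. Lifelong C3 deficiency could have altered that antibody, so I may be comparing two different drugs. Poorer complexes could explain the entire gap. The note does not reassure me, because equal amounts of different subclasses can support anything from no depletion to the full effect. I need to give both strains the same IgG and see whether the gap survives.

I will cross genotype, compound or vehicle, and added IgG or none. That makes eight groups, and if rats run short I will keep the four supplemented ones. Every animal gets a pre-bleed for total IgG and subclasses.

Supplemented rats, vehicle controls included, will receive a single polyclonal batch that our compound binds. I will avoid monoclonals, which risk fatal reactions at challenge. The mouse regimen for protein A is 1 mg of human IgG intraperitoneally, 24 hours before cell transfer, so I must pilot the dose and timing for rats.

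Next I will transfer labelled target and non-target cells from one donor pool, challenge four hours later, and harvest at 72 hours, provided the pilot shows that clearance has finished. Counting earlier could confuse slower with less. A terminal bleed will confirm serum IgG.

Within each genotype and IgG condition, depletion is 1 − (treated target recovery / mean vehicle recovery). I will report the genotype gap with its confidence interval and check that IgG alone removes nothing.

A surviving gap makes a direct role for C3 more plausible. If it closes, I will write "not required under these conditions", without calling the rats' antibodies abnormal unless measurements show it. Either way, I want confirmation from a downstream knockout and acute complement depletion in wild-types. This approach rests on small mouse experiments, and extra IgG might hide a modest contribution, so I will also try a submaximal compound dose.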